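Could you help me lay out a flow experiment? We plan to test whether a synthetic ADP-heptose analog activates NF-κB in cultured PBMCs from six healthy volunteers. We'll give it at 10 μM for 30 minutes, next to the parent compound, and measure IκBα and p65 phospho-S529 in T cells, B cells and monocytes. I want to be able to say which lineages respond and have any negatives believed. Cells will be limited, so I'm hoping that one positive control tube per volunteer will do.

Budget for two positive controls. PMA alone, at 50 nM for 30 minutes, activates NF-κB in essentially all T and B cells, so you can cover both without ionomycin. However, it yields no robust monocyte response and would leave your monocyte negatives unsupported. Ultrapure LPS activates monocytes strongly, though it won't shift T or B cells in that interval.

You also need primed cultures. B cells respond to 10 μM ADP-heptose as they are, but T cells and monocytes barely respond unless primed with IFN-γ. Your analog may behave similarly, so that priming is the place to start.

1. Divide each volunteer's cells, and culture one portion with 1,000 U/mL IFN-γ for 16 hours and the other without it.
2. From each portion, make five 200 μL tubes containing vehicle, 50 nM PMA, 100 ng/mL ultrapure LPS, 10 μM ADP-heptose or 10 μM analog.
3. Stimulate in a water bath at 37°C for 30 minutes.
4. Fix by adding 2 mL of BD Phosflow Lyse/Fix buffer for a further 10 minutes at 37°C.
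5. Wash, then permeabilize on ice with BD Perm Buffer II for 30 minutes.
6. Wash again, block, and add antibodies to IκBα, phospho-p65, CD3, CD20 and HLA-DR.
7. Identify T cells by CD3, B cells by CD20, and monocytes among the HLA-DR-positive cells lacking both. Score IκBα loss and phospho-p65 gain against vehicle for the same lineage and priming condition.

With your first volunteer, run an extra tube of PMA plus ionomycin. Make sure that the shift with PMA alone takes in practically all T and B cells, and check cell numbers in every gate in case monocytes are being lost.

Report a lineage as unresponsive to the analog under these conditions only if it stays flat after priming while its own control works. Use PMA alone to make that call for T and B cells, and LPS to make it for monocytes.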